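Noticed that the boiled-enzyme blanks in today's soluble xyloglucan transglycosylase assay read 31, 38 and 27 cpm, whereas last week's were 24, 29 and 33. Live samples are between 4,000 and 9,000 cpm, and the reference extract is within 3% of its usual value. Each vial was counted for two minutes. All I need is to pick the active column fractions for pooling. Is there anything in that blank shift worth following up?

No, that is ordinary counting noise. Your blanks average 32 cpm today against about 29 last week. A two-minute count at that level collects only about 60 counts, giving a standard deviation of roughly 4 cpm per vial, so a 3 cpm difference between the means is just what you'd expect. Your weakest live sample is over a hundred times the blank, and the reference extract shows that the assay is behaving normally.

Subtract 32 cpm, plot activity against fraction number and go ahead with pooling. A reasonable cut is the run of adjacent fractions above about half the peak height if purity matters most, or a wider one if you want yield. Keep a small aliquot of each fraction, and hold the shoulders separately until you've assayed the pool.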